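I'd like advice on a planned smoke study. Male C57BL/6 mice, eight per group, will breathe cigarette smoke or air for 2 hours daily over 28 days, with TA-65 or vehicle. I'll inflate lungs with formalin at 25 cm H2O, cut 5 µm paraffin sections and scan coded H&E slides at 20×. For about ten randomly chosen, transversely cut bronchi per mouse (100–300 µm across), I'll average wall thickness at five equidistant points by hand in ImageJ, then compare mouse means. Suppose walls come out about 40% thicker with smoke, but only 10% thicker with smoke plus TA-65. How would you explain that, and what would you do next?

Your measurement could be misled if the groups differed in airway size or distension, since larger bronchi have thicker walls and constricted ones look thicker. To create this pattern, though, the difference would have to be large and track treatment. Fixed-pressure inflation, transverse profiles and random selection within a set size range on coded slides make that unlikely. You can confirm it on the same scans by dividing wall area by basement membrane perimeter.

I also considered what the extra thickness consists of. Four weeks of smoke can plausibly thicken small airways through epithelial enlargement, inflammatory cells, oedema and some early matrix deposition. H&E thickness adds these together, so it won't establish fibrosis, but that limits the mechanistic claim without undermining the difference between groups.

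I would read your result as TA-65 preventing much of the smoke-induced wall thickening, about three quarters on the point estimates, provided TA-65 alone leaves air-exposed walls unchanged. The likeliest explanation is less epithelial injury and inflammation, with less of the repair signalling that drives remodelling. TA-65 is sold as a telomerase activator, so reduced cell senescence is a reasonable hypothesis, although thickness alone cannot show it, and simple telomere lengthening is unlikely to explain a 28-day effect in these long-telomered mice.

Next, I would estimate the smoke-by-treatment interaction and use adjacent sections to find which layer was protected, with picrosirius red for collagen, alpha-smooth muscle actin for muscle, PAS for mucous cells and CD45 for inflammation, plus epithelial height. Phospho-Smad2/3 and p21 would begin to address TGF-beta signalling and senescence. A second cohort could add lavage counts, lung mechanics and telomerase activity, and Tert-deficient mice would then test whether protection requires telomerase. Starting TA-65 after thickening has developed would tell you whether it also reverses the change.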